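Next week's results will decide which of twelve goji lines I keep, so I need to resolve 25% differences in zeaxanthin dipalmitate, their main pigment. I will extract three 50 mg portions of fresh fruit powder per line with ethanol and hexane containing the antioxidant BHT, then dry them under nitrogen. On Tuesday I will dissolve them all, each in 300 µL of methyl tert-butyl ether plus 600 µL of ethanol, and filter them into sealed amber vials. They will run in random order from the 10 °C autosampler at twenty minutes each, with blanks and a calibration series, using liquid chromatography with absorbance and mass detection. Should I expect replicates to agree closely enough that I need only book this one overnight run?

Thirty-six extracts at twenty minutes each take twelve hours, so with blanks and standards the last vial waits perhaps fifteen. What could change in that time? Carotenoids oxidise and isomerise, but BHT, amber glass and cooling should keep both slow. The ether is volatile, but each vial stays sealed until its injection, so evaporation hardly worries me.

Are three portions enough? If well-mixed powder gives 5% variation, the standard error of a difference between lines is 5% times the square root of two thirds, or about 4%. A 25% gap would stand out, provided the pigment stays dissolved.

But will it? Zeaxanthin dipalmitate has both hydroxyls capped with long fatty acids, and it dissolves well in the ether but poorly in ethanol. If a rich line holds around a milligram per gram, 50 mg puts 50 µg into 0.9 mL, roughly 55 µg per mL. I cannot count on that staying dissolved in two-thirds ethanol at 10 °C. An extract could pass through the filter clear, become supersaturated on cooling, and deposit pigment over several hours. Both detectors would then miss whatever had settled.

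Would random order or calibration rescue that? Randomising gives each line's replicates different waits, turning any loss into scatter. Readings of 100, 85 and 70 would already vary by about 18%. The richest lines would also tend to lose most, shrinking the differences, and standards at other concentrations, without fruit lipids, need not behave alike.

I would not rely on the single overnight run. Precipitation is a credible risk, though I am far from certain of it without knowing the solubility in this mixture. Book a second session and keep the extracts dry, frozen and dark, dissolving and filtering small batches shortly before injection. Also reinject one pigment-rich extract from separate sealed vials over the first session, to see whether even those short waits cost signal before you discard any lines.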